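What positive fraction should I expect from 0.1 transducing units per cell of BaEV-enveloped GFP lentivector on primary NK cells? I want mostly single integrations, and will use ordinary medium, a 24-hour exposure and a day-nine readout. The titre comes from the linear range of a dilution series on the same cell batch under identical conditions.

Predicting delivery from a nominal dose is risky when the surrounding fluid affects how many particles succeed. Ordinary medium is thin enough to hold BaEV transduction of NK cells severalfold below what methylcellulose at 3 centipoise allows, possibly because receptor contact is briefer. To upset your prediction, though, the conditions would have to differ between titration and use. Yours are identical, so the inefficiency is already counted in the titre.

Poisson statistics give about 9.5% positive cells, of which roughly 95% should carry one integration if the cells are similarly susceptible. That suits your aim, so go ahead in ordinary medium at the planned dose.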